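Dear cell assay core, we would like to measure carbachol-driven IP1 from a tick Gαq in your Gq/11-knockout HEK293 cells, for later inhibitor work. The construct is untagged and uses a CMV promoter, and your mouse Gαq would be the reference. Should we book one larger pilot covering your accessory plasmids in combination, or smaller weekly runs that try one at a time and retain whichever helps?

Please book the larger pilot. You would be judging a new target under conditions proven on a responsive one. Anything below the detection limit reads as zero there, so even a real improvement can be invisible.

Cytometrists meet this with an antibody that recognises one receptor variant clearly on donor cells but barely stains engineered cells carrying that variant, probably because they display much less of it.

Your weekly runs could likewise all look negative, and you would discard useful plasmids along with the tick protein. Nematode Gαq can be silent where mouse Gαq works, and remain so with either the chaperone RIC-8A or extra M3 receptor, while responding to the pair. Results vary between labs, and for ticks this is only a suspicion, which the pilot should settle.

We will include both from the first day, using 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector per 10 cm dish. Beside that we will omit each helper and both, all with Gαq-free controls. We will accept a condition only if IP1 rises with dose and exceeds its control in three independent transfections.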